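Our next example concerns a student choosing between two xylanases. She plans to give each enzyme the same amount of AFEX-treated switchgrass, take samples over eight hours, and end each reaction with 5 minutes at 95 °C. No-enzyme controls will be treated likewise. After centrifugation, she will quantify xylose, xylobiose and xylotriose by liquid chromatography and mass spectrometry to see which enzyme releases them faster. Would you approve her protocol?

Ask what her detector responds to. There is a real difficulty with heating grass slurries when antibodies are used to read the liquid. For un-pretreated switchgrass or corn stover in buffer alone, 5 minutes at 95 °C takes away a substantial part of the arabinogalactan and rhamnogalacturonan-I signal at equal sugar loading. Anyone measuring those epitopes in such samples should leave the heat out.

Our student is counting small sugars with a mass spectrometer. Nothing in her measurement depends on an antibody binding a soluble polysaccharide, so that loss gives her no reason to change course. Her grass is also pretreated, but the readout is what settles the matter.

What she does need is for each reaction to end at a known time. Merely chilling the tubes would leave xylanase intact and able to go on cutting while the vials wait for injection. She should heat each sample promptly, clarify it, quantify the sugars against standards, and subtract the matching control. We approve the protocol with its heat stop.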